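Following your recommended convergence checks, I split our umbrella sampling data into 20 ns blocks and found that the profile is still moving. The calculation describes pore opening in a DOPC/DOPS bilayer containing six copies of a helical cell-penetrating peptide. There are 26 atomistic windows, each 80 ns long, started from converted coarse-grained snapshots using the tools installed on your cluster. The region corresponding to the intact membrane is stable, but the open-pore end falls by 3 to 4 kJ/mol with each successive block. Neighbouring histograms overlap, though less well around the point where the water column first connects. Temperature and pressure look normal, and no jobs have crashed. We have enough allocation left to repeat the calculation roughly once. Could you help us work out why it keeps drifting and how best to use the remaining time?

The likeliest cause is that the peptides are still relaxing from their coarse-grained arrangement. Moving to the rim, tilting and straightening can take far longer than 80 ns, and each can progressively stabilise the pore. Poor overlap adds uncertainty, but is less likely to produce a steady fall. I wouldn't spend the allocation on an identical repeat.

First, use the existing data to plot each window's mean force by block, alongside rim peptide count, tilt, bend and DOPS enrichment. Drift across the open windows that tracks these quantities indicates slow rearrangement. If peptides began U-shaped and you used Martini 2, check the secondary structure assignment, since a helix break can trap that shape through backmapping. Rebuild with a continuous helix if experiments indicate spanning helices. The evidence for that choice is mixed, so check it with the two runs below. Drift confined to where water connects suggests hysteresis, which needs closer windows and possibly a coordinate that tracks water connectivity.

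You have about 2 µs. I would spend 0.5 µs on two open-pore runs, one continuing your current state and one starting with straight peptides upright at the rim. If they converge, seed about ten transition and open windows from the relaxed structures, including two extra at the weak overlap, and run roughly 120 ns each. Keep the intact windows, discard the drifting portions, and reserve the remainder for extensions.

Look for successive blocks agreeing within about 2 kJ/mol without a trend, though trapped peptides can also give a steady profile. If the two starts remain different, report the opening free energy as unconverged and avoid extrapolating the drift.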